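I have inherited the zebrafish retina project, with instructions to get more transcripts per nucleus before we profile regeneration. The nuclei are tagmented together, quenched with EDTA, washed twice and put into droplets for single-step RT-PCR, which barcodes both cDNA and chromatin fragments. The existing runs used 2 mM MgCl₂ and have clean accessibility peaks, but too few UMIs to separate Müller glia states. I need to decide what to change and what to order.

Going to 4 mM should help RNA, but I expect a smaller fraction of ATAC reads in peaks. Washed nuclei probably still carry Tn5, which magnesium revives, and loose adapters that act as primers. I will therefore order an unamplifiable duplex to soak up Tn5 and a 3′-blocked oligo complementary to the adapter. Both go into the 4 mM mix before encapsulation, at 1 µM and 0.5 µM final, respectively. I cannot assume this transfers to fish, so I will check on split nuclei, at equal depth, that the peak fraction returns to about its 2 mM level while the extra UMIs remain.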